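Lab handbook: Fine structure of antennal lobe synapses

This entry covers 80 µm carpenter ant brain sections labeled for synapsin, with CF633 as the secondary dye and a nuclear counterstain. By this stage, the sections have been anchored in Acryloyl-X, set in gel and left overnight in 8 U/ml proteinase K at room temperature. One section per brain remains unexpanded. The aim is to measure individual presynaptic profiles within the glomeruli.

1. Rinse the gels thoroughly in PBS, so that leftover protease cannot attack fresh antibody. Do not expand yet. Processing has cost fluorescence, and swelling will dilute the rest a few dozen times.
2. **Apply the primary again.** Digested tissue can still bind antibodies, and a second round can substantially raise the signal. Use anti-synapsin at 1:50 in PBS, 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
3. Wash, then **apply the secondary again** to supply fresh dye. Use 1:250 in PBS and 1% goat serum for two days at 4 °C.
4. Wash, then change the water six times, for 15 minutes each. Leaving the staining until after this step offers no clear advantage.
5. Divide the mean diameter of ten expanded nuclei by that of ten unexpanded nuclei of the same type. Scale lengths by this factor, because gels swell differently.

The benefit is not assured for every epitope. On first use, compare once-stained, secondary-only restained and no-primary gels, and drop the repeat if only background rises.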